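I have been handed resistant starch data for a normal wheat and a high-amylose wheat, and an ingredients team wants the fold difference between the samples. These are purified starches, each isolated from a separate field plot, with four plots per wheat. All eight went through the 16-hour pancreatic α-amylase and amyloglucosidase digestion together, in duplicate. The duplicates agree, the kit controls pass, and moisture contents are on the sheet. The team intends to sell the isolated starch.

The natural first move is to calculate the ratio between the two groups and give it a confidence interval, and that is the right move here.

I would hesitate if these were wholemeals. In those, changing the α-amylase lot can double the result while kit controls stay put, and unequal shifts between flours can alter even a ratio measured in one run. That trouble appears to depend on the flour matrix. My samples are purified starches, so the matrix has been removed, and starch is also the product the team cares about. Purified starch appears essentially unaffected by the lot. The evidence for that is modest, and running a retained starch with two lots would check it, but nothing here calls for delaying the analysis.

I will proceed in the usual way.

1. I will convert any as-received result to dry weight by dividing it by one minus the moisture fraction.
2. I will average the duplicates for each plot. That leaves four independent values per wheat, since duplicate tubes only describe the repeatability of the assay.
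3. I will plot those values and check anything odd against the bench sheet.
4. I will take natural logarithms and calculate D, the high-amylose mean minus the normal mean. Its standard error is SE = √(s₁²/4 + s₂²/4), where s₁ and s₂ are the standard deviations of the logged values.
5. I will report exp(D) as the ratio of geometric means, with 95% limits of exp(D ± t × SE), using Welch's degrees of freedom. If the normal starch is too low to quantify reliably, I will give the absolute values instead of an unstable ratio.

My report will include both group means and the routine reagent details, and it will identify the material as uncooked purified starch. I can finish it from the data already in hand.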